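Dear colleague,

Genome assembly is supposed to tell a microbiologist which genes a bacterium has. With extreme GC content, programs that begin from short reads can leave out entire clusters, possibly because of library bias or collapsed repeats. Generous coverage is no protection. Generally, a list of findings omits whatever its method recovers badly.

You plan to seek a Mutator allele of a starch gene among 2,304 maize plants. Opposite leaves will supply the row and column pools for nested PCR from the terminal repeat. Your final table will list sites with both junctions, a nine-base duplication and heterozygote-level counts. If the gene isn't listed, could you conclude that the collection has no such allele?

You would be trusting a negative from a process that treats sequences unequally. Disfavoured ones read low or disappear, even when average coverage is excellent. Your table is like that assembly, and a weakly amplified insertion is its missing cluster. You could abandon an allele that you already own.

Unlike the microbiologist, you may need only a different filter. Mutator junctions differ vastly in recovery, probably through their repeat variants and flanks, and your two-junction rule alone forfeits about a quarter of sites. Yet each insertion's recovery holds fairly steady between pools.

Rebuild the table with the ends summed, no abundance target, and a floor taken from unrelated pools. Either junction in one row and one column, representing independent leaves, earns a germinal call. Then genotype that plant's offspring.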